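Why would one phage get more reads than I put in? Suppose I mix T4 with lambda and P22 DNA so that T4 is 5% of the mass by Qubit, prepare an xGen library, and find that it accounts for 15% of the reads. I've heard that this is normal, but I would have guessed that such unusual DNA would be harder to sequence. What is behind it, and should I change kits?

The excess is real, but its cause is unsettled. In single-stranded ligation libraries, including xGen, T4 pooled by Qubit gets about two to three and a half times its intended share, especially when it is scarce. Lambda and P22 should keep their proportions relative to each other.

The likely explanation is that T4's glucosylated, hydroxymethylated cytosines hinder dye binding, so Qubit reads low and you pipette extra DNA. NanoDrop does read T4 about three times higher than the Qubit dsDNA HS assay, and the modification causes much of that gap, which roughly halves in the less modified mutant T4-c. However, disagreement between instruments doesn't tell you which gives the true mass, and shearing or ligation could also favor T4.

Your instinct about loss fits other preparations. Nextera gives T4 a share two to ten times smaller than ligation does, and multiple displacement amplification all but removes it.

RNase-treat and clean your T4 and lambda stocks, then compare their NanoDrop-to-Qubit ratios. If T4's stays well above lambda's, accept 15% as ordinary behavior and keep your kit.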